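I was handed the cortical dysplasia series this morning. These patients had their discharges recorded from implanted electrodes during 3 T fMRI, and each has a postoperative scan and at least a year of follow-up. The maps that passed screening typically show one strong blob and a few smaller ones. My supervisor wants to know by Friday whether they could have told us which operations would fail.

Most people would start by calling every spared top peak a failure. But contacts dim the signal around them, so my smaller blobs could include the real focus, and removing one often goes with good outcome. I therefore need to overlay every significant cluster on the cavity. If none was removed, I will predict poor outcome. If the peak survived but some activation went, I will write "indeterminate" and exclude that map from the main comparison. Support is slim and other groups' findings vary, so I should check our failure predictions with and without those maps.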